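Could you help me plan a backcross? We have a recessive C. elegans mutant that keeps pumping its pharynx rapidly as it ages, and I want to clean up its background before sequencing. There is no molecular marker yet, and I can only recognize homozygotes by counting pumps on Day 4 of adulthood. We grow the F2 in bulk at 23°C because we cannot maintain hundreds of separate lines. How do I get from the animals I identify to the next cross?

Your homozygotes will have almost no self-sperm left when you recognize them, so they will need young males. You should also give the whole F2 a brief FUdR treatment days before scoring. People tend to keep this drug away from breeding stock because it prevents hatching, but one day of exposure at adult onset, followed by removal, can give more offspring from Day 4 matings than males alone.

1. Run a pilot first, because the evidence is narrow and your mutant may differ. Prepare pulsed and untreated animals of both wild type and mutant, and keep each with or without males from Day 4. Record viable offspring per hermaphrodite and the fraction producing any. Confirm that pumping still distinguishes the strains after treatment.
2. Bleach the gravid F1 from your backcross, and put the eggs on seeded NGM without drug. Count all times from here.
3. At 48 hours, start 25 µM FUdR. The worms should be roughly late L4 to young adult.
4. At 72 hours, wash them onto seeded, drug-free plates. Be strict about this transfer, and do not leave them on the drug as you would for a lifespan assay.
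5. At 144 hours, count pumps without azide. Collect enough fast pumpers to cover the barren fraction seen in your pilot.
6. Mate them that day with Day 1 wild-type males. This both recovers the mutation and serves as your next backcross.
7. Let the heterozygous offspring self, then repeat the treatment and scoring on the F2, about a quarter of which should be homozygous.
8. After the final cross, single 8 to 16 young F2 and test their lines on Days 4 and 5 to find one that breeds true.

This dose and window may not be optimal, and no benefit is established for mating after Day 4. If you change temperature, match the developmental stage and redo the pilot.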